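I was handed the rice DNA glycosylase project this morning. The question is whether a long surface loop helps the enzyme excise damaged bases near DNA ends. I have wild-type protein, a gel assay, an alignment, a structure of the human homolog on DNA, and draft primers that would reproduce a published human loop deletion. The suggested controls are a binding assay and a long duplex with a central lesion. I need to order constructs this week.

What would a weak mutant tell me? Only that something between those endpoints matters. They were chosen for another protein, and they may take in an ordered hinge along with the floppy part. If one hinge residue steadies the DNA backbone, I could credit the entire loop with the work of a single side chain.

Would the controls catch that? No. DNA can bind well and still sit wrongly for chemistry. The long duplex offers extra contacts that could cover for the missing one, so both explanations predict that it gets cut. I need constructs on which they disagree, and I should order them together.

First I'll place both endpoints on the human structure and mark neighboring DNA contacts. If the rice edges map poorly, I'll suspect the conserved residues there, starting with lysines and arginines.

My main construct will lose only the variable, disordered middle and keep every marked position. I'll still make the published version, partnered with one that differs only by regaining the suspect residue. Should there be no obvious suspect, I'll pull in the left and right boundaries in separate constructs. Each suspect also gets changed to alanine with the rest of the loop untouched.

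Then I'll run them all beside wild type on the near-end lesion, from 0.1 to 100 nM enzyme to begin with, and read off how much each needs for the same fraction cleaved.

If the middle deletion and the add-back behave well but the alanine mutant doesn't, the hinge is responsible and the body is dispensable in this assay. If sparing the hinges still leaves a poor enzyme, I'll check folding. If that is sound, the body probably contributes, and I'll mutate its conserved residues several at a time in case they are redundant. Other lesions, or repair in plants, would need the comparison done again.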